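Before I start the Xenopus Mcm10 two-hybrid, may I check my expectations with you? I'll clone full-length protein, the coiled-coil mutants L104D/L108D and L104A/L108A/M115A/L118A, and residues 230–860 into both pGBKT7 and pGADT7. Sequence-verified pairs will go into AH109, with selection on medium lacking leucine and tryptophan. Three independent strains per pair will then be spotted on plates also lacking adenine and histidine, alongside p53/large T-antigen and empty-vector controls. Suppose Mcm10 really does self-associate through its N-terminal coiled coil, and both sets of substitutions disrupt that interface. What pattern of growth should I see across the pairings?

The first thing I notice is that the Gal4 DNA-binding domain is itself a dimer, so two Mcm10 baits will sit side by side and could pair with each other instead of with prey. Could that hide self-association? They would have to occupy each other almost permanently. Coiled coils generally exchange partners, prey is strongly expressed from pGADT7, and growth over several days needs only some baits to recruit it. Self-associating proteins are routinely detected in this format, so I wouldn't change the prediction or the design for that.

All pairs should grow without leucine and tryptophan, since that only selects for the plasmids. Once adenine and histidine are also missing, growth needs an interaction. Residues 230–860 lack the coiled coil, so that fragment has nothing to pair with. The aspartates put charge into the hydrophobic core, while the alanines strip out much of its packing. Because both helices contribute to that core, one damaged partner should usually be enough, although wild type with the alanine mutant is the likeliest place for a trace of growth.

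So I'd expect growth for full-length wild type against itself and for p53/large T, probably stronger in the latter. Every pairing containing either mutant or 230–860 should show little or no growth, in either orientation, including against wild type. The empty-vector controls should stay blank, and the three strains for each pair should agree.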